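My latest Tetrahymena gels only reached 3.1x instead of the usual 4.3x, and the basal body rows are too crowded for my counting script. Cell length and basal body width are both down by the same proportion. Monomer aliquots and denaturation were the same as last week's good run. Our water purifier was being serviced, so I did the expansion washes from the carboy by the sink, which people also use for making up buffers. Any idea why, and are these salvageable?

The carboy water is almost certainly the cause, and the gels should be salvageable. Expansion depends on charges in the polymer repelling each other, and even a little salt or buffer screens them. Cells and basal bodies being smaller by the same proportion fits an evenly underexpanded gel, and your unchanged monomer and denaturation make chemistry less likely.

Get fresh ultrapure water from another lab or an unopened bottle. Move the gels into clean dishes with at least 50 to 100 mL each, and change it every 20 to 30 minutes until the diameter is the same on two successive washes. Usually three or four changes will do, and overnight in the fridge and in the dark is fine. Growth in the first wash or two confirms the diagnosis, as would a conductivity reading from the carboy well above a few µS/cm.

If they stall short of 4.3x, calcium or magnesium may be bound to the gel. Try an offcut in a few millimolar EDTA at pH 8 for 30 minutes, then wash thoroughly in pure water, expecting it to shrink before it swells. If that also fails, cast new gels with fresh APS and TEMED.

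Measure each gel's final factor before reimaging, and rerun the script on the new images, since the 3.1x ones will probably undercount crowded basal bodies.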